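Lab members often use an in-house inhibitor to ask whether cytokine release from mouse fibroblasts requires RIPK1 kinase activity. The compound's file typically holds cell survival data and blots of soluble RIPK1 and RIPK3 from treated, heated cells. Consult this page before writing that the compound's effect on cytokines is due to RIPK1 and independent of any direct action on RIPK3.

1. Treat unchanged cellular RIPK3 melting as uninformative. Even the established binder GSK′872 gives a curve overlapping with vehicle, so it cannot serve as a positive control there.

2. Test recombinant mouse RIPK3 kinase domain, because GSK′872 does respond with purified protein. Run a SYPRO Orange melt and an ADP-detection kinase assay, using this reference at 30 µM and 1 µM, respectively.

3. Write that your compound probably spares the RIPK3 kinase domain only if it neither shifts nor inhibits while GSK′872 does both. Otherwise, you risk crediting RIPK1 with a dual inhibitor's effects.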